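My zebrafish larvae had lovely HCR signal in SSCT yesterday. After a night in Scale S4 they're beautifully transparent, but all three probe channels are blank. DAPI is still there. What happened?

The Scale S4 almost certainly stripped your signal. HCR polymers are held together by base pairing, which 4 M urea, DMSO and very little salt will undo overnight. DAPI survives because it binds genomic DNA.

1. Wash a few larvae back into 5× SSCT and reimage. Quenched dyes would recover, but I expect these will stay blank.
2. Repeat both hybridization and amplification, since the probes probably came off too. The RNA may have survived, but start fresh larvae alongside.
3. Next time, image in SSCT or step into 70% glycerol in 5× SSC. For deeper imaging, use iohexol in SSC at a refractive index near 1.46.

Postfixing for 20 minutes in 4% PFA may help retention, but test any new medium overnight on two larvae first.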